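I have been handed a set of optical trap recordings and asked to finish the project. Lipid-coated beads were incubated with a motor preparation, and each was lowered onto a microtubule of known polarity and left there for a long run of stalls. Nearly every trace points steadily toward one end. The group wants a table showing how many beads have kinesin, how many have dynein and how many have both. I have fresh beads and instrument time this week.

A quick tally would file beads with both motors under one motor or the other. Only a small patch of each bead reaches the microtubule, and the bead probably turns very little while engaged. Thirty stalls therefore amount to one look at one patch. I can't rely on membrane diffusion either, since motors probably cross that patch faster than they bind.

So I need new recordings. After several stalls, I'll lift each bead clear, switch off the trap briefly so it tumbles, recapture it and test it on the same microtubule. Clear stalls each way mean both motors.

My n is the number of active placements. If these are independent and the beads are similar, my chance of missing a motor is pⁿ + (1−p)ⁿ, with p estimated as the plus-ward share of one-way first placements. Getting below 5% takes six placements at p = 0.5 and fourteen at p = 0.2.

I don't yet know how often our beads will reverse, so I'll measure that. The old traces get labelled only as direction during one placement.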